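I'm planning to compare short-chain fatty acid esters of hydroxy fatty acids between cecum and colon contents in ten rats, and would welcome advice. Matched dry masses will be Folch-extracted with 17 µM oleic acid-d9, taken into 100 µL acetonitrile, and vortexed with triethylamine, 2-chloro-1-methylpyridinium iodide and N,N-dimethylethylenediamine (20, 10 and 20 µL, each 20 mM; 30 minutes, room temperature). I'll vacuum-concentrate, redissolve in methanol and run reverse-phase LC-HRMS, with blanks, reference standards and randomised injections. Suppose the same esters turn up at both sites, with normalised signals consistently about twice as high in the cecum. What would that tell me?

A hydroxy fatty acid leaving the gut is surrounded by short-chain acids, probably more so in the cecum, so ester formation during preparation could mimic a site difference. During Folch extraction, however, nothing activates those acids, and their salts mostly enter the aqueous phase. Appreciable esterification is unlikely there.

The real opportunity comes when the pyridinium reagent activates carboxyl groups. Each activated acid then meets either a sluggish secondary alcohol or a far more nucleophilic primary amine. With 400 nmol each of diamine and triethylamine against 200 nmol of activator, coupling cannot exhaust the amine, even during concentration. Artefactual esters would have to supply much of the signal to create a twofold difference, whereas this competition favours traces at most.

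An existing ester has its free carboxyl group labelled, while its ester bond should survive 30 mild minutes and transfer into methanol. It therefore reaches the instrument with the linkage it had in the gut.

The likeliest reading is that both sites contain these esters, with about twice as much per gram of dry contents in the cecum, assuming comparable analytical response. That fits the cecum's active fermentation, but does not establish who makes the esters or distinguish greater production from downstream absorption or hydrolysis.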